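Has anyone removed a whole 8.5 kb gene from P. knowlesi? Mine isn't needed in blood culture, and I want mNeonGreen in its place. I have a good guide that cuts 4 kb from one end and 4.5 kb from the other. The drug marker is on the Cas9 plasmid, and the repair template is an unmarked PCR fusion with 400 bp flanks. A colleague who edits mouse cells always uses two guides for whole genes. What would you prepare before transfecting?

Best answer: I would prepare longer flanks, at least 800 bp each. One guide should do. Knowlesi has no canonical end joining, so cut parasites mostly use the template or die, which probably explains why distant flanks still work. At your distances, plan on roughly half the survivors being edited with 800 bp, and possibly just a quarter as many with 400 bp. Save the second guide as a fallback. Those are provisional figures from scant data, so check your green fraction after recovery before deciding how many clones to pick.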